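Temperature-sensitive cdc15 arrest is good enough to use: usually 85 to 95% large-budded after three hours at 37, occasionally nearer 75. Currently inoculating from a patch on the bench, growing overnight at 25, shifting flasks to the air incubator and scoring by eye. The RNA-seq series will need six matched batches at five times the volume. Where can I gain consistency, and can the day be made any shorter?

The temperature shift is your best target, because air warms flasks slowly and five times the volume will lag further. Use a shaking 37 degree water bath, with flasks at most one fifth full. For an immediate shift, swirl in an equal volume of medium at 49 degrees.

Replace the bench patch with fresh colonies from frozen stock. Grow a starter, then dilute it so the overnight culture reaches OD600 0.2 to 0.3 when you arrive, saving any morning regrowth. Use one medium batch throughout.

Pilot at full volume, sampling from 90 minutes, as two to two and a half hours may suffice. Count 200 fixed, sonicated, DAPI-stained cells for large buds with separated nuclei. Then use one arrest time for all six batches, accepting only those reaching 90%.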